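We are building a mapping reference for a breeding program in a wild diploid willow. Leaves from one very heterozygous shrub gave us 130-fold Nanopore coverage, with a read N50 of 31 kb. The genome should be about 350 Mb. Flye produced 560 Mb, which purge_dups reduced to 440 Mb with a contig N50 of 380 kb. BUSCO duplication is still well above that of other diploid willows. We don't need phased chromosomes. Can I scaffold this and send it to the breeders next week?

A reference scaffolded now would probably present many pairs of alleles as separate loci, splitting the breeders' reads between copies and hiding variants. Stricter purging would still leave the breaks where the two haplotypes pulled the assembly graph apart. I would let the purge tell you which reads to leave out, and then rebuild.

First, write down the draft's length, contig N50, and complete and duplicated BUSCO scores. Take the haplotigs called by purge_dups, and align your reads to the full 560 Mb with LAST followed by last-split. Using only the purged contigs would push reads from both alleles onto the retained copy.

Next, set aside reads that land on haplotigs and carry forward the remainder, including those with no alignment. I would exclude a split read when its aligned bases are mostly on haplotigs, although that rule is untested. Start a completely new Flye run with the retained reads. This is the step that can lengthen your contigs.

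Keep flagging, filtering and assembling until purge_dups finds no haplotigs, and archive each assembly. Filtered regions will fall to around 65-fold, which is enough to assemble but looks deceptively like haplotig depth. Set new cutoffs from each round's histogram.

Then compare all the rounds for high contiguity and low duplication, without favoring the latest. Willows retain real ancient duplicates, so don't aim for zero. Score the draft and related willows with identical settings, and reject any round whose completeness slips appreciably. Polish your selection and map the full original read set to it. Depth should be near 130-fold, except in hemizygous sex-linked regions and where the other allele cannot align.

Tell the breeders that the sequence switches between haplotypes. Support for this procedure is slim and comes from much smaller animal genomes, with no benchmark against purging and scaffolding. Adopt the result only if it beats your 440 Mb assembly.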